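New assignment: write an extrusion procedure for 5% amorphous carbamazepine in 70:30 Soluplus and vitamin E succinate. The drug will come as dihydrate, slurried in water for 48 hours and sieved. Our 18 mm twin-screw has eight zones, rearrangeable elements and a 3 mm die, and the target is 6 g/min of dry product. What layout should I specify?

I have a starting material that changes during processing, and its most useful form is probably one that it only passes through. To catch something so temporary, the receiving phase must be waiting when it appears. Otherwise it settles into a stable form that is harder to work with.

For this drug, the opening lies between dehydration at 40–80 °C, which seems to leave disorder, and recrystallization at roughly 85–90 °C. Soluplus heated from cold isn't properly fluid by then, even with plasticizer. If everything entered at the throat, I could expect to do no better than with anhydrous crystals.

My barrel should therefore run hot and then cool, with the drug joining only in the cool part. After confirming both transitions by calorimetry on our batch, I'll send the excipients through two kneading blocks at 140 °C, at 5.7 g/min. From the drug port to the die I'll set 60 °C, and probe the arriving melt because it can be 5–10 °C warmer.

The hydrate gets its own feeder. With about 13% water, its rate is 6 × 0.05 / 0.87, or roughly 0.35 g/min. Even this low loading can recrystallize without mixing, so I'll specify 200 rpm and a 90° kneading block immediately after the port.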